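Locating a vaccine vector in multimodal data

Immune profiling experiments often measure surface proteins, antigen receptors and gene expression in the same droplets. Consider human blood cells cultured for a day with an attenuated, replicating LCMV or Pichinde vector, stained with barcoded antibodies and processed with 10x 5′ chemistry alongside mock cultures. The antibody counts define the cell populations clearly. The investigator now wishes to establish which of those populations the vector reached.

Arenavirus vector RNA is captured by the standard 5′ oligo-dT primer even though it has no poly(A) tail. Custom primers are therefore usually unnecessary, but alignment to the host alone hides the signal. Annotate the NP, GP, L, Z and transgene coding sequences in the host reference, realign the gene expression library, and calculate the share of each population with any vector count. Roughly a third of monocytes is typical at a multiplicity of one. Check background in mocks and empty droplets. Other chemistries, including 3′ kits, need a pilot.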